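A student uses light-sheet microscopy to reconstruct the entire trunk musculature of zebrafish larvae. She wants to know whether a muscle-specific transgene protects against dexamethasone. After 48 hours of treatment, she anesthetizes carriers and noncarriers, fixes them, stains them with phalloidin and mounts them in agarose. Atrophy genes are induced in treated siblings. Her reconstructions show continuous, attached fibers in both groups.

Question 1: Has she shown that the transgene makes no difference?

Answer: No. The noncarriers have no damage against which to measure protection. Larvae are mostly inactive, and their weakened fibers probably stay attached for lack of strain. Even complete imaging cannot find tears that have not happened.

Question 2: What should she change?

Answer: She should end treatment with 1 hour at 39 °C to provoke swimming, with the larvae neither anesthetized nor embedded. She should then note deaths, anesthetize, fix promptly and count recoiled fibers in coded reconstructions. Carriers and noncarriers each need drug and vehicle groups, with and without heating. Because the conditions have had little testing, a pilot should confirm mild damage in treated noncarriers and almost none with vehicle.

Question 3: What would fewer detachments in carriers mean?

Answer: They would indicate lower susceptibility under heat challenge, provided both groups swam similarly. Carriers that moved less might simply have spared their muscles. Heat also affects proteins directly, so the result would not prove that the protection is mechanical.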